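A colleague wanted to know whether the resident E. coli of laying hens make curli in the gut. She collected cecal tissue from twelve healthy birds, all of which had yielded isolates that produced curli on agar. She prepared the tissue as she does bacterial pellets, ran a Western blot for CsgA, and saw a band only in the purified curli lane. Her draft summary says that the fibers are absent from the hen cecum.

Repeat the blot after three full cycles of formic acid, freezing and lyophilization, and transfer the wells with the rest of the gel. The single acid step used on bacterial pellets can leave tissue curli polymerized at the top of the lane, so her empty monomer region does not establish absence. Purified fibers may dissociate more easily, which means that neither her standard nor a spike can vouch for the tissue samples.

She should proceed as follows.

1. Grind cecum, and colon if available, under liquid nitrogen.
2. Boil 50 mg in 500 µL of SDS sample buffer for 10 minutes. Collect the insoluble material at 25,000 × g for 5 minutes and give it two 500 µL water washes.
3. Working in a fume hood, break up the pellet in 500 µL of 90% formic acid.
4. Put the entire suspension at −80°C for an hour, then on an acid-compatible lyophilizer for 24 hours.
5. Go through steps 3 and 4 a second and third time with new acid. This is the essential change, and the cycles together take just over three days.
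6. Take up the residue in 50 µL of 1× SDS sample buffer and centrifuge for 2 minutes at 25,000 × g.
7. Immediately run 20 µL of unboiled supernatant on a 5% stacking, 12% resolving gel beside acid-treated purified curli. Transfer the gel intact and probe for CsgA.

She should inspect the 15–17 kDa region, the dimer position and the well. Material that reacts only in the well needs additional cycles before she scores it. Identically handled tissue from uncolonized birds, if obtainable, would reveal nonspecific staining.

The procedure has only qualitative support, from Salmonella in mice. For hens and E. coli, she should give equal portions zero, one and three cycles and confirm that bands gain signal as the well loses it. She also needs bacterial counts, because a lightly colonized bird may still fall below detection.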